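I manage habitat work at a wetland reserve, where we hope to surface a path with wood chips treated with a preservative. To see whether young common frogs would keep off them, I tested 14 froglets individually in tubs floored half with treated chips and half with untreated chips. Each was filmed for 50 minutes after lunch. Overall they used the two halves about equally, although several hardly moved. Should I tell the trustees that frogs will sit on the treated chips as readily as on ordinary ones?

Tell them that you detected no avoidance in 50 minutes, and that this was too brief to settle the matter. A motionless froglet mostly shows you where it started, and a preference in resting sites may take hours to emerge. Adding frogs would narrow your error bars without revealing anything about those later hours.

The change that matters is to run the tubs for about 24 hours, keeping both halves equally moist and filming under infrared after dark. Reading one position by eye every quarter of an hour keeps the work manageable. Use more than 16 froglets if you can, since individuals differ widely.

Ignore sightings in a narrow band where the chips meet. Work out 100 × treated sightings / (treated sightings + untreated sightings) for each frog, and compare the results with 50% by a Wilcoxon signed-rank test.

This advice rests on one toad species on sand, so check that it suits your frogs. Confirm that they visited both halves, graph hourly and cumulative occupancy, and lengthen the run if the estimate has not steadied. Even clear avoidance in tubs would not show that the path is safe.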